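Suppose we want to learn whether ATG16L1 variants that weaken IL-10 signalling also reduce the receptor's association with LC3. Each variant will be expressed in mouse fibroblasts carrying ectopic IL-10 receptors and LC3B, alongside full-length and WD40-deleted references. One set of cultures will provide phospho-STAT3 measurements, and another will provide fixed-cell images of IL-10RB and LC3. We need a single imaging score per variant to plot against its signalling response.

A fixed image records only the vesicles that carry both proteins at the moment of fixation. If a cell has N receptor vesicles and K of them are LC3-positive, its overlap is f = K/N. Some of this is coincidence, which we estimate by shifting one channel and recounting.

To place a variant between the references, let V, F and D be the mean fractions for variant, full-length and deletion cells. The natural score is S = (V − D)/(F − D), which is informative only when F − D is large compared with measurement noise.

After IL-10 alone, IL-10RB barely overlaps with LC3 in these cells. F is then small, leaving D little room below it, and S becomes a ratio of tiny, noisy differences. A plot against phospho-STAT3 could look unrelated even if a relationship existed.

We must therefore widen F − D at the bench. Bafilomycin A1 pretreatment does so, making F substantial while D remains lower. Slower trafficking probably lengthens brief encounters, though trapping in stalled compartments could also explain it. S accordingly measures overlap under bafilomycin, and every line must get the same treatment.

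The best regimen is unknown, so first try 75–100 nM drug for one to two hours, then 50 ng/ml IL-10 for 30 minutes with the drug retained. Fix, for instance in 100% methanol at −20°C for five minutes, then stain and count.

Two further requirements follow from K and N. The drug may raise K by itself, so include a drug-only sample, and do not attribute overlap to IL-10 if K is equally high there. The deletion lowers N regardless of drug, so report N and avoid assuming that a low score is LC3-specific.

If F and D do not separate, revise the dose or timing. When they do, plot S against phospho-STAT3 and title the imaging axis "relative overlap under bafilomycin".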